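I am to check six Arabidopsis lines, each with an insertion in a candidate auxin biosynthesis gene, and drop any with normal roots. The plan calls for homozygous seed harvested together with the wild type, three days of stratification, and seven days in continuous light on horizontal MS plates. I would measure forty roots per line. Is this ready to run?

Most people would ask about unequal seed age, but the shared harvest takes care of that.

What bothers me is discarding candidates for good after seeing them in just one easy condition. Reduced capacity can be invisible while little is asked of it. I remember that a peptide which unhooks a sodium channel from its anchor seems inert in resting sensory neurons, yet lowers conductance once they are sensitized, probably because extra channels then depend on anchoring.

My plates could be the resting culture. Even wei8, a known auxin biosynthesis mutant, has roughly normal root length when grown this way, so I could throw out exactly the lines I want.

On vertical plates with a dark start, wei8 shows strong gravitropic defects and degenerating meristems, much like wei8 tar2. The reason is unknown, and the support is mainly images of this one mutant, so I need it as a control.

I'll sow wild type, wei8 and the candidates in a row, stratify, and give two hours of light. The plates will then stand upright at 22°C for three dark days and four continuously lit ones. I'll score root direction and stained tips, and trust no negative unless wei8 is plainly abnormal.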